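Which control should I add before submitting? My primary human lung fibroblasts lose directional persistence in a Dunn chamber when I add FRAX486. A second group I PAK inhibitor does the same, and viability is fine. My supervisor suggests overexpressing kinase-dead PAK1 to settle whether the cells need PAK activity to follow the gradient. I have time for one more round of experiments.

Spend that round on PI3K co-inhibition. The mutant could match your drugs for a misleading reason: in fibroblasts, catalytically silent PAK seems to accumulate as a scaffold and generate excess PI3K signalling. All three tools would share that on-target effect, and damping PI3K can bring gradient-induced persistence back.

This may not hold in your cells. Evidence across labs is uneven, and some cancer lines lose phospho-AKT on PAK inhibition. First compare drug with vehicle for phospho-AKT/total AKT, spreading and cortactin rings, scoring at least 100 cells per replicate.

Even if phospho-AKT drops, set up vehicle, FRAX486, 10 µM LY294002 and the combination, dosing an hour before filming. Run each with and without a gradient. Divide net displacement by path length over equal times, then subtract the no-gradient value.

If LY294002 alone abolishes that response, the test cannot answer your question. Otherwise, verify that co-treatment suppresses excess signalling while PAK remains inhibited. A combination that matches LY294002 alone shows the response can proceed without PAK catalysis under PI3K inhibition. A remaining deficit supports a direct requirement, though it falls short of proof.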